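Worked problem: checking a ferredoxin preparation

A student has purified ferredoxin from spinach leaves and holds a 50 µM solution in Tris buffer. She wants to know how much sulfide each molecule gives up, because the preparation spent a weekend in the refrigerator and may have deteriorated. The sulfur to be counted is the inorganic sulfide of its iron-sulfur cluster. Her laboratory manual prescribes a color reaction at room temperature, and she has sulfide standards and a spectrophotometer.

Begin by asking what must happen to set the sulfur free. When it is covalently bound in protein disulfides or polysulfides, the release conditions strongly affect the answer. That job calls for prolonged heating with alkali, SDS and zinc, and adding ascorbate as a reductant can sharply reduce the yield, as it does in NaOH at 80 °C.

Here the target is cluster sulfide, which the acid in the color reagent liberates without heating. There is no hot alkaline reaction to optimize, and introducing one could add unwanted sulfur from the protein itself. The student should follow the usual methylene blue procedure.

1. Dilute 100 µL of the protein, which is 5 nmol, to 200 µL with water. Prepare replicates, buffer blanks and fresh standards containing up to 20 nmol of sulfide in the same volume.
2. Add 600 µL of 1% zinc acetate and 50 µL of 7% NaOH. Cap, mix and leave for 15 minutes at room temperature.
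3. Add 150 µL of 0.1% N,N-dimethyl-p-phenylenediamine in 5 M HCl, followed immediately by 150 µL of 10 mM ferric chloride in 1 M HCl. Close each tube at once and mix, since hydrogen sulfide escapes from acid.
4. Allow 30 minutes for the color to form, then centrifuge to remove precipitated protein.
5. Measure the supernatant at 670 nm, subtract the blank and convert to nanomoles with the standard curve.
6. Divide by the 5 nmol of protein taken.

Intact spinach ferredoxin contains two inorganic sulfides per molecule. A ratio near two indicates that the clusters have survived. A clearly lower ratio suggests cluster loss, provided that the protein concentration and standards are accurate.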